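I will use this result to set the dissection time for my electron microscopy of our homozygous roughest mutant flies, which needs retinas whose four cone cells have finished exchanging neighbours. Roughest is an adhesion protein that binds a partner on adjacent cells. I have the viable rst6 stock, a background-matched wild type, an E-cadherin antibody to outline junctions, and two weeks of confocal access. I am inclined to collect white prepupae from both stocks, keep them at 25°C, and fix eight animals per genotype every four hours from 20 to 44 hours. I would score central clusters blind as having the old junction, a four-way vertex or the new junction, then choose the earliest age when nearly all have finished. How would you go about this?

The electron microscopy will be done on mutants, so the age has to come from the mutant curve. Could that stock simply develop more slowly? It could, but white prepupae fix the starting point to about an hour, and a modest delay would just shift the curve I am measuring. Are eight animals enough? Clusters within a retina are correlated, so animals are the replicates, but eight should distinguish half finished from nearly all finished.

Can I recognise the new junction in a disordered eye? The anterior and posterior cone cells touch first, and the polar and equatorial pair replace them. A distorted lattice makes the overall axes harder to read, but the seams between the two primary pigment cells mark the polar and equatorial positions locally. Most clusters should remain scorable.

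But why do I expect nearly all mutant clusters to finish? That expectation comes from wild type. Roughest on pigment cells binds Hibris, which cone cells express, so the mutation may alter adhesion around the quartet. A junction shrinks or grows according to the balance of adhesion and tension. If that balance changes, the old contact or the four-way vertex could become the stable arrangement. The completed fraction would then level off well below wild type, and waiting would not help. Does viability reassure me? No, because flies survive with badly patterned eyes. And a series ending at 44 hours could leave me unable to distinguish delay from arrest, with little confocal time left.

I think incomplete exchange is a serious risk, though I am unsure how many clusters this allele would affect. I would run the series, but image both genotypes at 44 hours first, alongside an added group at about 52 hours. If the mutants level off short of completion, I would dissect at the start of that plateau and confirm the new junction in each cluster used for electron microscopy, treating those clusters as a selected subset.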